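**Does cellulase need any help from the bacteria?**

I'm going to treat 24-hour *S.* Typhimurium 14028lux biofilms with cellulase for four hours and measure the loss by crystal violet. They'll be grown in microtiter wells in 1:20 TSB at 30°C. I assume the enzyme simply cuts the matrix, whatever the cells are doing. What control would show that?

Test it on biofilms whose luminescence you have fully suppressed. That takes roughly 6% sodium azide for 2 hours, which leaves biomass intact. The familiar 0.02–0.2% leaves cells active, so it cannot answer your question. Confirm the dose with a 0.5–10% series, and keep the highly toxic liquid clear of acids and sinks.

Compare enzyme with vehicle under continued azide, after azide removal, and in 5.4% sodium chloride, since that much salt may affect light and removal. If salt copies azide, find a low-salt inhibitor. If cellulase still strips wells that only azide darkens, conclude that it probably works without metabolism.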